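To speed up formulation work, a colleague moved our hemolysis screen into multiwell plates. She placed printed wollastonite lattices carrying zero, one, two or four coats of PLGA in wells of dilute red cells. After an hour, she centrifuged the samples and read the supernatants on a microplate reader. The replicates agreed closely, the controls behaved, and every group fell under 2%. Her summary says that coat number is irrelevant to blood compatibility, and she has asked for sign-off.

I would approve only the statement that no hemolysis was detected at one hour. Wollastonite is a calcium silicate that goes on reacting with the medium, in a well just as in a tube. Lattices that are indistinguishable early may cause considerable and very unequal lysis by the following day. Close replicates do not help if they were all collected before the damage began.

The screen should be repeated as follows.

1. Build two plates, one to harvest at 1 hour and one at 24 hours, each with triplicate wells per coating level. Ideally, repeat across donors.
2. Put saline negatives, water-lysed positives and cell-free lattice blanks on both plates. The overnight samples must be compared with equally old cells and equally soaked lattices.
3. Match lattice mass, buffer and volume across wells. An unvalidated but sensible first choice is 90 mg with 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. Seal against evaporation and keep at 37 °C.
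4. At harvest, pellet the cells, clarify the supernatant with another spin, and move equal volumes to a reading plate.
5. Obtain A by subtracting the 700 nm signal from the 541 nm signal and then taking off the matching blank.
6. Within each plate, apply hemolysis (%) = 100 × (A_well − A_negative)/(A_positive − A_negative).

Both plates belong in the summary, and the 24-hour plate should decide whether coat number matters. She should also measure pH and soak lattices in dilute lysate for 24 hours, in case they remove hemoglobin and so appear safer. Appreciable lysis in the negatives calls for fresher cells, while near-total lysis in all groups calls for less material or an intermediate harvest.

There is too little evidence to predict the size of any effect for wollastonite without running it. The 2% and 5% thresholds were meant for brief incubations, and static wells probably magnify injury, so a high late value would justify further testing without establishing harm in vivo.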